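An organism can have fuel to spare and still lack something it needs, and we tend to record the consequence as inability. Fruit fly larvae abandon yeast paste containing Erwinia bacteria when it sits on nutrient agar. On plain agar they stay, and seem indifferent. The bacteria probably need more than the yeast provides to make their repellent.

Similarly, a mouse muscle stretched in buffer with glucose and amino acids signals for growth, yet makes no detectable extra protein. In complete culture medium it does, possibly thanks to some unidentified nutrient. Both failures disappear with richer surroundings.

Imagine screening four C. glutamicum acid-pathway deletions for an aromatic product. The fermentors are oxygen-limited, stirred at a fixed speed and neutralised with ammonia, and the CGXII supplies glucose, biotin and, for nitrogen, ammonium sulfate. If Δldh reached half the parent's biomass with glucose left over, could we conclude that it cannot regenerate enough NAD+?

That inference rests on a single sparse medium, in which a limit of supply looks just like a limit of machinery. The leftover glucose reassures us no more than the yeast paste should. We could underrate the strain and eliminate our best candidate.

In this system, adding urea can restore Δldh growth to about the parent's. It may replace nitrogen that a low-acid strain misses from ammonia dosing, or supply useful CO2. Before blaming redox balance, grow parent and mutant in replicate, with and without 5 g/L filter-sterilised urea. Shortlist all four by product per dry biomass, checking absolute titre, since not every poor grower deserves rescue. Then restore the best one's growth and test it against the parent in fed-batch.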